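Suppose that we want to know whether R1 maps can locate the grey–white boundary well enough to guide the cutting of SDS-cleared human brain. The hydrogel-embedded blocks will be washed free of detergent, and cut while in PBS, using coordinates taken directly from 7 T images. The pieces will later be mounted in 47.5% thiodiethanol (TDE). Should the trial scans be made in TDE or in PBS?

Leftover detergent is the obvious worry, but the washout deals with that. A subtler point is that we are imaging after a treatment with several effects, and such treatments mislead whenever the whole outcome is ascribed to one of them. Clearing both extracts lipids and expands tissue, to as much as three times its volume. Faded contrast therefore probably overstates what lipids contributed, and some can return on shrinkage in TDE.

That error requires a claim about why the contrast faded, and we are making none. We need to know whether the boundary is visible in the block as it will be cut. Coordinates from a shrunken block would not fit it.

Scan in PBS, in the cutting orientation, and compare the white-minus-grey difference with the noise. Expect little contrast. If the boundary cannot be traced, that is a valid answer, whatever the cause.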